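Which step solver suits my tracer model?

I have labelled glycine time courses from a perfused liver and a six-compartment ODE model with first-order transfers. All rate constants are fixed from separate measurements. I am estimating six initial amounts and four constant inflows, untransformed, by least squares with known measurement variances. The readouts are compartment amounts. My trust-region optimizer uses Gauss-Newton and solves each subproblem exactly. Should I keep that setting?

Yes, keep it. Exact steps can lose to steps confined to the gradient–Newton plane when the Hessian is approximate, probably because they track its errors. Even there, reports conflict, and you would compare both from matching starts.

Your rate constants are fixed, however, so the predictions are linear in every unknown. With known variances, the objective is exactly quadratic and Gauss-Newton gives its true Hessian. There is no curvature error to follow. Run the exact solver as usual, and confirm that a second start reaches the same objective value.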